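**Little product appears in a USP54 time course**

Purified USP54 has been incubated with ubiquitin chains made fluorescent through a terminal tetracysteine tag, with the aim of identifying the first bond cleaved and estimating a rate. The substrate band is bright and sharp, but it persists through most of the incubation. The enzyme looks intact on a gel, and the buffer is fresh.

Suspect the dye first. FlAsH, commonly used on this tag, reduces USP54 activity. Adding enzyme covers up the fault, and removing free dye is not certain to cure it.

Digest unlabeled chains and stain with Coomassie to see what the preparation can really do. Then replace the substrate, even if this requires fresh assembly: give the proximal ubiquitin just one C-terminal cysteine and conjugate TAMRA–maleimide to it. Resume measurements once labeled and unlabeled chains react comparably at an enzyme concentration chosen with the unlabeled ones.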